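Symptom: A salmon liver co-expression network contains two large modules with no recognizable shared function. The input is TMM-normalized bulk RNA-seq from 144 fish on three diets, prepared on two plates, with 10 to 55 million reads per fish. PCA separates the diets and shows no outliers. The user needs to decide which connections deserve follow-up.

**Likely cause.** TMM gives each fish one scaling factor, although many genes are not proportional to library size. A log-scale slope of b against that factor becomes b−1. Genes with similar leftover slopes cluster, while opposite slopes can conceal true partners. PCA may reveal none of this.

**Test first.** Sum the filtered raw counts per fish and take the log, L. Obtain a Spearman coefficient against L for every normalized gene. Only around 5% should land outside ±2/√n, here ±0.17, counting both directions. For important pairs, plot both members against L and see whether the correlation changes on computing (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)]. If dependence is negligible, retain TMM.

**Remedy.** If it is substantial, adjust gene by gene with RUV-III.

1. Split the fish by diet and plate, keeping groups of at least 12.
2. Using log raw counts, make two pseudo-samples per group by averaging its three biggest libraries and its three smallest. Add comparable sets spanning plates if plate differences are unwanted.
3. Centre each set on its own mean, stack the sets, and use the first k right singular vectors as the rows of α.
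4. Pick control genes that reflect technical variation but little biology, starting from housekeeping genes.
5. From the fish-by-gene log counts Y, take the centred control columns Yc. With αc the matching columns of α, calculate W = Yc·αcᵀ(αc·αcᵀ)⁻¹.
6. Rebuild the network from Y − Wα. Use the lowest k that clears the trends yet retains diet differences and established co-expression.

**Cautions.** Per-gene regression on L is a reasonable substitute when groups cannot be formed, and RUV-III has no proven advantage over it. Either may remove biology that follows library size. TMM's weakness is inferred from its form, so let your own test decide. Verify key connections by qPCR, and assess cell composition separately.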